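The protein ATG2A holds two membranes together while lipids travel between them. Mutants billed as unable to move lipids can also be poor at holding on. When such a mutant fails in a cell, lipid transfer may get the blame for both defects.

Something similar happens in protein tails that dock with partners called 14-3-3 once a phosphate has been attached. Clipping off the last amino acid can seem to abolish docking in cells. In fact it weakens docking only moderately, but also hinders attachment of the phosphate. In each case, one alteration reaches two functions.

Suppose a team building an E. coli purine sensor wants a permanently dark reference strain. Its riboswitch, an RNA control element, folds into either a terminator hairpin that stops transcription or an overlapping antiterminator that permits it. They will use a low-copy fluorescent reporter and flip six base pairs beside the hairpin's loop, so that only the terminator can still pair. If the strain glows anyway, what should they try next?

The overlapping strand is another part with two duties. Antitermination, like lipid transfer or docking, is the target. Termination, like membrane holding or phosphate attachment, is merely assumed to survive. The symptom differs, however, because a damaged stop signal gives more output. The team could conclude that the antiterminator had survived, and flip still more pairs.

They should try fewer. Just four flips at the loop end can weaken a terminator, even though its pairing, GC content and trailing run of uracils are unchanged. The reason is unknown, and other hairpins may be more forgiving. The team should make one, two, three and further flips from each end of the overlap, then test each terminator with the purine-binding aptamer and upstream antiterminator strand removed. The reference they want is the smallest mutant that stops transcription as well as the original in that test, and whose complete switch stays dark with or without purine.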